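Rescue assays are meant to reveal whether variants of the chaperone TAPBPR can help immune proteins load peptides. The TN6 mutant, which cannot bind those proteins once folded, should mark zero. Yet when overexpressed it still restores them to the cell surface, probably by assisting newly made molecules. A component presumed inactive can thus supply the very signal being scored.

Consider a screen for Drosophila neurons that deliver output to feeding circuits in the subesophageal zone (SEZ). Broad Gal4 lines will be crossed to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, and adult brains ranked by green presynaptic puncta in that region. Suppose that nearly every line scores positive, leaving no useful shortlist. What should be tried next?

Sparser drivers are tempting, but they leave the assumed zero untested. The undriven reporter corresponds to TN6, and green puncta to rescue. If puncta appear regardless, lines without SEZ output will pass. This reporter can indeed stain the SEZ aberrantly with unrelated drivers, probably through Gal4-independent expression, though evidence is limited. The cases share no molecular mechanism, and here a control comes before any change of construct.

Cross the same stock to flies lacking Gal4, and stain and image the progeny alongside the candidates with identical settings. Retain lines whose puncta clearly exceed that background and follow branches mapped with a membrane marker. Retest ambiguous lines with tagged Bruchpilot-short and its own driverless control.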